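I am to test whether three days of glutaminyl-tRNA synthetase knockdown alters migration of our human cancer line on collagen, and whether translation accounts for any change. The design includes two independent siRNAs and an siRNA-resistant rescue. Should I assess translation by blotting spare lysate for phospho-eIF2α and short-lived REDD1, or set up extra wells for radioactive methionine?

Off-target silencing is the obvious worry, but the second siRNA and the rescue cover that. What bothers me is judging a rate by what is left at harvest. Any such amount depends on loss as well as production. In activated T cells, newly labelled mitochondrial protein is cleared during a warm dye washout, so cells that clear it fastest seem to make least. Slower clearance would create the opposite illusion.

My REDD1 band is also a remainder, and phospho-eIF2α covers just one route to inhibition. Both can look normal after sustained knockdown while synthesis is down about 70%, though nobody knows why. I could credit the enzyme with a role in motility when the cells are simply short of new protein.

So I'll take the extra wells. For each knockdown, I'll label for two hours with [³⁵S]methionine/cysteine on day three, count acid-precipitable label per cell, subtract a cycloheximide background and compare with non-targeting siRNA. If synthesis falls, I'll titrate cycloheximide to bracket that deficit for all three days and see whether migration changes in the same way.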